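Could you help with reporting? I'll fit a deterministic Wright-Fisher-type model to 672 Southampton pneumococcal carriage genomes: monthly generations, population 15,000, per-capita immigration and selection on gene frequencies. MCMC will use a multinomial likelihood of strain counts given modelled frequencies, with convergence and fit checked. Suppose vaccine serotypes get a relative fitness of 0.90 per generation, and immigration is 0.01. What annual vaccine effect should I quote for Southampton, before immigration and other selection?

With monthly generations, the fitness cost compounds twelve times a year, giving 0.90 to the twelfth power, or about 0.28. Because Wright-Fisher reproduction renormalises the population each generation, this multiplies the ratio of vaccine to non-vaccine types. That ratio halves roughly every 6.6 months.

One possible worry is that 15,000 is not Southampton's real carriage population. However, your model is deterministic, immigration is per capita and selection acts on frequencies, so population size cancels. Using 150,000 would give the same trajectories, and the likelihood gets its precision from the 672 genomes. Size would matter if you simulated drift or specified a fixed number of immigrants.

Immigration could also obscure the vaccine effect. It replaces 1% a month, or about 11% a year, against a 10% monthly fitness cost. If immigrants include vaccine types, their supply will eventually balance the losses and the decline will level off. Your model fits that separately, so it needs no correction in the quantity you want.

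I would quote an annual relative fitness of about 0.28, meaning a 72% reduction per year in the odds of vaccine versus non-vaccine serotypes, before immigration and other selection. For illustration, a 50% vaccine-type share would fall to about 22% after one year under vaccination alone. For the credible interval, raise each posterior draw of monthly fitness to the twelfth power and subtract it from one.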